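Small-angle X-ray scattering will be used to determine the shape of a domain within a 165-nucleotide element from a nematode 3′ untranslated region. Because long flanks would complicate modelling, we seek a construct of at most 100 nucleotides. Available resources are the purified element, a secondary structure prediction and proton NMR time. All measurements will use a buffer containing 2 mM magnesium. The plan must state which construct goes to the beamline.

Eligibility will depend on agreement with the intact element's imino NMR spectrum, which registers base pairs. Sample homogeneity alone is insufficient, since a wrongly paired RNA can scatter perfectly well.

The precedent is mouse AS-Uchl1 SINE B2 RNA without magnesium. Its core pairing is disrupted by deleting 30 nucleotides from both ends, recovered by a larger 3′ deletion, and perturbed by the very next nucleotide removed. This behaviour is not established for our element or with magnesium, but if it carries over, we could model an artefact or abandon trimming too soon.

Candidates and parent will be compared in the scattering buffer at one temperature and concentration. New peaks or lost domain peaks will count as a mismatch, and a native gel will then test for dimers. Persistent mismatches will not end the series. We will instead reposition the 5′ and 3′ boundaries separately, in both directions, and sample more finely between constructs that disagree.

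The first candidate within the size limit that passes, and whose 2D imino NOESY reproduces the parent's domain cross-peaks, will go to the beamline.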